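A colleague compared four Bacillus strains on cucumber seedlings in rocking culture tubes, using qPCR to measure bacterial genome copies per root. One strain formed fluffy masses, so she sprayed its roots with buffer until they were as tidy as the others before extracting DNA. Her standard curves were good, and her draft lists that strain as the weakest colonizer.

The ranking is not yet supported. The fluff may have been root biofilm, and qPCR cannot detect cells sprayed away before extraction. She should repeat the work with two slow dips for every strain, imaging roots before and after. She should also pair colonized seedlings with sterile ones in fresh medium for 48 hours, then assay the new roots, since detachable biofilm may spread well. If images confirm heavy losses and the rankings diverge, she should report direct values as lower bounds and rely more on spread.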